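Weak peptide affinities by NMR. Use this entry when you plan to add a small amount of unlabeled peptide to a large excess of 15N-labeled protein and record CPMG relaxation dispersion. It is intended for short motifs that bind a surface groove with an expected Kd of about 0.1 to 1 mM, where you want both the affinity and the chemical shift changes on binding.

The usual fit assigns one R2 to both states because peptides add little mass, but mass is not the only source of relaxation. For IxI/V peptides on the HSP27 α-crystallin domain, it returns correct shifts and a roughly tenfold inflated Kd, probably through exchange among bound conformations. The evidence stops at that domain, so test your own system.

1. Titrate to about 95% saturation by HSQC and compare Kd values, because a good dispersion fit cannot vouch for the affinity.
2. Inspect the final binding-site peaks. Continued weakness warns of fast bound-state relaxation, which you should check by lineshape fitting with free-bound exchange included.
3. Confirm the site and peptide concentrations, because a peptide deficit also reduces the bound population.
4. Choose the model. Keep equal R2 if both states relax alike and the Kd values match. If weak peaks accompany a mismatch, fix the bound fraction at approximately total peptide/(total sites + titration Kd) and float bound R2. Since the affinity is now an input, report it as the titration's.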